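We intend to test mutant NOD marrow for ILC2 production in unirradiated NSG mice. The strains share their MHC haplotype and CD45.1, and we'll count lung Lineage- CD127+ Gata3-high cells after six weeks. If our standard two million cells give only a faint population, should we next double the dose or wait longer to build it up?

Rejection would be most people's first thought, but these hosts are matched and severely immunodeficient. Both of your options, though, treat a faint, unmarked signal as the beginning of success. Wherever a recipient is merely assumed to be blank, that signal may have been there before anything went in. You could spend months boosting NSG cells' supposed donor counterparts, believing that a fully blocked mutant works weakly.

In the similar Rag2-/- Il2rg-/- strain, lungs can hold on to a few Lineage- CD127+ cells, some Gata3-high, so this staining doesn't demonstrate donor origin. Even there, labs get mixed results, and for NSG it is just a possibility to test.

Stain your own untransplanted NSG mice next, beside recipients of wild-type NOD marrow. Require ST2 and CD25, which the Rag2-/- Il2rg-/- residual cells lack, and check that this empties the untransplanted gate while sparing a clear wild-type population. Look for donor B or T cells too. Raise the dose if engraftment is poor, and credit the mutant with ILC2s only when ST2+ CD25+ counts clearly exceed background.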